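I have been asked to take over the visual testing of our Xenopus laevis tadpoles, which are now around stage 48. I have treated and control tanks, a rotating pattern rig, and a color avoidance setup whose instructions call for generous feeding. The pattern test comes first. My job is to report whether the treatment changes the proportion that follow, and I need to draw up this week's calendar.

My instinct is to feed generously for both tasks, but I can only assign a direction to a tadpole that moves, and sated ones often don't. I would end up either mistaking rest for poor sight or throwing away animals.

So I'll switch both tanks to food-free medium 24 hours before the pattern session and cancel every meal until it is over. Generous feeding can then resume for avoidance training, where hunger hurts learning. I have only practical experience behind that timing, so I'll first make sure a few fasted spares swim and look healthy.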